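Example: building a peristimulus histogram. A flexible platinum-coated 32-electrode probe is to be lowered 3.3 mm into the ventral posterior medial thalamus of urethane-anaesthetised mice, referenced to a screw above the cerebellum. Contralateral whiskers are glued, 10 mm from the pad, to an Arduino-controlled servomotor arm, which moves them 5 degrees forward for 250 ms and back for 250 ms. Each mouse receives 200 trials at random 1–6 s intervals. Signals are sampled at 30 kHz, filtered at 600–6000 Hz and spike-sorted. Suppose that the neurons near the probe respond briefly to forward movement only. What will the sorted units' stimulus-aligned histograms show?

Anything locked to the stimulus survives averaging, so I would first consider what the servo does besides moving whiskers. It draws current in bursts and vibrates, and either could produce transients within your 600–6000 Hz band. To change the histograms, though, these would have to be assigned to sorted units on a fair fraction of trials, or be large enough to obscure real spikes. Pickup, including any through the skull screw, tends to appear simultaneously across the array, whereas a spike has a characteristic waveform on a few neighbouring sites. Sorting usually separates these well, and light whiskers transmit very little force to a fixed skull. The motor also runs in both directions, so contamination would probably appear at the return as well.

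The glue couples the whiskers to the arm, so it can preload them and pass on gear chatter. That could add some real spikes during travel, but it sits 10 mm from the follicles, and you have stipulated a brief, forward-only response. Urethane and the platinum coating affect firing levels and recording noise, but neither supplies a stimulus-locked event.

The remaining concern is timing. If you align to the Arduino command, a standard servo adds mechanical delay and up to roughly 20 ms of jitter from its control cycle. This could shift and broaden the peak, but is far too small to confuse movements 250 ms apart.

You should therefore see one brief peak shortly after forward movement begins, then a return to baseline, with no second peak when the arm reverses at 250 ms. Expect a latency of roughly 5–10 ms from effective whisker deflection, plus the servo delay if you align to the command. Unresponsive units will be flat. Measure the arm's actual movement if you want to quote latencies, and a run with the arm detached will confirm that the peak depends on the whiskers.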